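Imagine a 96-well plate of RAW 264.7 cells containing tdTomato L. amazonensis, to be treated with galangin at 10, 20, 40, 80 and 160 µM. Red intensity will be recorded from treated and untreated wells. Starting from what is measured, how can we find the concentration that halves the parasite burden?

Write the reading as F = kN + B, with N parasites, brightness k and background B. From about 30 µM, galangin increases B, so F need not fall when N does. Washing or subtracting blanks seems not to remove B, though evidence is meagre. F is thus usable only where treated uninfected cells show essentially unchanged background.

We therefore need burden directly. Stain the cultures, count amastigotes in 200–500 macrophages each, and set I = percent infected × amastigotes per infected cell. This contains no B. Fit 100 × (1 − treated I/control I) against dose for the IC50.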